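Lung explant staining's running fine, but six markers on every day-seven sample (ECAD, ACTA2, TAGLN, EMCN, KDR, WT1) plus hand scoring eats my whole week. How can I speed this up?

I'd cut the routine panel to ECAD, ACTA2 and EMCN in one multiplex with DAPI, and let QuPath do the scoring. TAGLN largely overlaps with ACTA2, so it can move to a few representative samples unless smooth muscle maturation is your question.

Drop KDR and WT1 unless you need VEGF signalling or mesothelium. In embryonic mouse lungs grown for a week at an air-liquid interface, both can lose their normal patterns even in controls, so odd staining need not mean cell loss. This may vary with conditions, so check your day-seven controls against uncultured E14.5 lung before scoring either.

- Combine rabbit or goat ECAD, rat EMCN and directly conjugated ACTA2, checking once against your single stains.
- If you use sections, embed several explants per block with treatments mixed, and stain in one batch with an overnight primary.
- Scan with fixed settings, then script tissue detection and positive area for each marker. Area is quicker and more robust than segmenting crowded cells.
- Test the script on 10 to 15 samples you have already scored, including weak and strongly affected ones. Then lock the settings and just review the overlays.

Automate first, since you can use existing images and should recover the setup day quickly. Three spaced sections per explant, averaged to one value, are a reasonable starting point.

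If thresholds prove unreliable, try a pixel classifier, or blinded point counting with about 200 grid points per explant. Keep spare sections so that dropped markers remain available later.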